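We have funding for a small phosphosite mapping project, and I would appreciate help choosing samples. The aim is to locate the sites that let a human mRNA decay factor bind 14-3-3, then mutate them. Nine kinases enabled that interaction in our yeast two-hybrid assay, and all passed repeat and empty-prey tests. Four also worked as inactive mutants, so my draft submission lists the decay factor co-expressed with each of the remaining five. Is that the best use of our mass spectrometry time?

Hold the submission until you have tested all nine more cheaply. The four you omitted may include the kinase that modifies your key site. An enzyme can act as an adaptor between two proteins while also phosphorylating one, and once the adaptor role sustains growth, disabling the active site tells you nothing about the second role. Treat their mechanism as unknown.

Set up replicate mammalian cultures containing the decay factor plus active kinase, inactive kinase or vector alone, and make sure protein levels are similar. Split each lysate. Use one portion to immunoprecipitate the factor and normalize its phosphoprotein stain to its total protein. Apply the other to recombinant 14-3-3 beads and normalize bound factor to input.

Give instrument time first to kinases whose active form clearly raises both readouts over both controls, whichever yeast group they came from, and submit their inactive partners for comparison. A flat stain means only that phosphorylation was not detected, particularly if your factor is already heavily modified. Once you have mapped sites, non-phosphorylatable mutants will show which ones account for binding.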